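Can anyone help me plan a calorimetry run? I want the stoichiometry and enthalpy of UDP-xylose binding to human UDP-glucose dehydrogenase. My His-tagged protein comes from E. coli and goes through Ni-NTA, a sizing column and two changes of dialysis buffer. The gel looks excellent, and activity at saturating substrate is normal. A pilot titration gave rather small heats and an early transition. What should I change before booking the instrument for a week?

Change the purification, because your sites are probably already occupied. This enzyme brings UDP-4-keto-xylose out of E. coli on roughly three quarters of its subunits. That metabolite mimics UDP-xylose and stays bound through 1 M salt, sizing columns and dialysis. Your titration would then report on the remaining empty sites and on ligand exchange. Adding more protein or floating the stoichiometry cannot fix that. The same inhibitor produces a kinetic lag and inflated Km values, but barely affects maximal turnover, so your activity check would miss it.

**Remove it while the protein is on the resin.** Make a base buffer of 50 mM Na/K phosphate, pH 7.8, and take each wash to baseline.

1. Run base buffer with 300 mM NaCl and 5 mM imidazole.
2. Follow with base buffer plus 1 M NaCl.
3. Switch to base buffer plus 10% glycerol.
4. Apply **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the nucleotide peak at 260 nm is over. Have about 20 column volumes ready. Glycerol complexes borate and drops the pH, so leave it out.
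5. Recover the protein in base buffer with 300 mM imidazole, and dialyze into your titration buffer.

This wash is established on cobalt. It should work on Ni-NTA, but check the wash fractions for lost protein.

**Then confirm that the sites are empty.** Take a spectrum of an imidazole-free sample near 7 mg/mL. Boil it for a minute, cool it, spin it and measure the supernatant. Using 1 cm absorbances, nucleotide per subunit equals (supernatant A262 / 9,820) divided by [(original A280 − supernatant A280) / 50,600]. Anything clearly above zero calls for more borate washing.

As a functional check, watch 340 nm, ideally by stopped flow, using 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C. There should be no lag unless you first incubate the enzyme for five minutes with 1 µM UDP-xylose.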